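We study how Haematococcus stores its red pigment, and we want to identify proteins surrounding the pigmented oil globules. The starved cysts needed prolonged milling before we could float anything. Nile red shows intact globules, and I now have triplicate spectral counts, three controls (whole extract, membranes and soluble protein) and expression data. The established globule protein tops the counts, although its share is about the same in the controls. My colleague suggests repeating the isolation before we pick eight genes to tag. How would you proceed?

Keep this isolation. Intact globules and an abundant marker are the checks that count. After harsh milling, a true coat protein may be unenriched against every control, possibly because debris dilutes it while coat material spreads into other fractions. Its ratio is no basis for rejecting the sample or calibrating a filter.

Start with proteins having two or more peptides and detection in all globule replicates. Calculate counts per residue, scale each sample to sum to one, and average. Compute ratios to each control, marking absences. A protein qualifies through any one of these: the highest tenth of abundance, over tenfold enrichment against some control, exclusive detection, over fivefold induction, or lipid-related homology.

Then discard evident contaminants and draw most of your eight from the most abundant remainder. Prefer consistent enrichment between close neighbors, but reserve a few places for plentiful proteins that behave like your marker. Strong induction should not rescue a scarce protein, and a hydrophobic anchor is unnecessary.

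The ranking has only narrow support, so check every fusion against Nile red and expect most to miss.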